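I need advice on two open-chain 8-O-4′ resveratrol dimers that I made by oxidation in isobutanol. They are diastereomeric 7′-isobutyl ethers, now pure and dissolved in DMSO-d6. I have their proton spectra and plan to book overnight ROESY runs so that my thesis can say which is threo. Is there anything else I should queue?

Use the night for matched carbon spectra, HSQC and HMBC. In DMSO-d6, neither ROE nor J(7′,8′) distinguishes these isomers, even without a 7′-hydroxyl. Locate C-7′ and C-8′ from the correlations, then provisionally name as threo the ether in which both lie about 0.5–1 ppm further downfield. Compare shifts only within one solvent. If you have the corresponding alcohols, check the criterion on them in acetone-d6, where the downfield isomer should show about 7.0 Hz at H-8′ and its partner about 5.8 Hz. That check remains untested for ethers.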